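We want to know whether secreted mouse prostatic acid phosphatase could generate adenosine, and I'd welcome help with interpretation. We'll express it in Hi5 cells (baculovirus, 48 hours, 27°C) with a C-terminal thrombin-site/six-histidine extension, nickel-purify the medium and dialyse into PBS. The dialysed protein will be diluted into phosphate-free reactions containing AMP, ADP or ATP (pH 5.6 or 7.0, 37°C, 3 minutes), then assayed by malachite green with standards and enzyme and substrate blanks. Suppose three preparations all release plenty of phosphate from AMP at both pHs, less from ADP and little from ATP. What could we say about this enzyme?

I picture the enzyme passing through the insect cell's secretory pathway, forming its disulfides, acquiring glycans and dimerising. It then waits in mildly acidic medium, binds nickel and moves into PBS, none of which should greatly trouble a sturdy secreted protein. Could the tag misfold it or block its active site? A short C-terminal extension might shift the rate somewhat, but brisk AMP hydrolysis shows that the site is working and accessible. To mislead you, the tag would have to create AMP activity or reorder the substrate preferences, and both are unlikely.

In PBS, the enzyme sits in roughly 10 mM phosphate, which is both a competitive inhibitor and what malachite green detects. On dilution, bound phosphate leaves quickly. A hundredfold to thousandfold dilution would carry over roughly 100 to 10 µM, so the enzyme blank could be appreciable. But that blank measures it, and a saturated assay or badly inhibited enzyme would not give a clear AMP, ADP, ATP gradation. Three minutes at 37°C at either pH should leave the protein active, while substrate blanks cover nucleotide breakdown in the acidic reagent.

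I also ask whether an insect phosphatase could have travelled with it. That could recur in all three preparations, but it would have to survive nickel selection and rival an overexpressed phosphatase, so I doubt it dominates. A mock purification would check this if the protein looks impure.

I would conclude that recombinant secreted mouse prostatic acid phosphatase has 5′-nucleotidase activity and can generate adenosine in vitro at both acidic and neutral pH, since removing AMP's only phosphate leaves adenosine. Under these conditions it prefers AMP, acts less on ADP and barely acts on ATP. Phosphate from the latter two need not represent adenosine, and how much the enzyme produces in tissue remains a separate question.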